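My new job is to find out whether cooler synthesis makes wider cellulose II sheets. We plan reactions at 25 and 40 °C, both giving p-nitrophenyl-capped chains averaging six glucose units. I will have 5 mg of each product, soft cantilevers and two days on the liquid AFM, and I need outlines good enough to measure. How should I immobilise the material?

My instinct is to choose whatever grips best, and an aromatic cap suggests graphite. But that means choosing a surface for its interaction with the very molecules whose arrangement I want to measure. Holding an assembly is no guarantee of showing it faithfully. A surface may repack it, or pick out an unrepresentative population, and probably one of these lies behind shapes that change with the support.

I couldn't deduce the outcome for these chains, but it is known. Graphite shows yielding, circular objects with scan-line artefacts. At around 3.5 nm tall they would pass my thickness check, since mica gives about 4 nm. I might then compare two sets of unreliable diameters and draw a conclusion about temperature.

Both products will therefore go on hydrophilic mica, which shows rigid sheets. The evening before, I'll disperse each in water at 4 mg/mL and spread 60 µL over a freshly cleaved square centimetre. After 16 hours of air-drying, I'll rinse with deionised water, add a hydrophobic border, and cover with 220 µL of 50 mM sodium acetate, pH 5.0. I won't spend my booking on dilute, never-dried deposition, which has no track record here. I'll scan lightly and compare only lone sheets, recording their widths as those of dried and rehydrated particles on mica.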